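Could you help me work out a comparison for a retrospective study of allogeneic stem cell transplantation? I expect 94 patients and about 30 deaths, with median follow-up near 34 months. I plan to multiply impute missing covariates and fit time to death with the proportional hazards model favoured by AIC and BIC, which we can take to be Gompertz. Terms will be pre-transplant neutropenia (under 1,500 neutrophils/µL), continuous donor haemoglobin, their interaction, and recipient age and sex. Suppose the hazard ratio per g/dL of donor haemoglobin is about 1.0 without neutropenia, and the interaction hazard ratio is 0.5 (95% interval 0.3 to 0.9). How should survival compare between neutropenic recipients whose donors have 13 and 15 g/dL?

Neutropenic recipients whose donors have 15 g/dL should survive longer, with about a quarter of the death hazard of those whose donors have 13 g/dL, at the same age and sex.

Within the neutropenic group, the hazard ratio per g/dL is 1.0 × 0.5 = 0.5, so a 2 g/dL difference gives 0.5² = 0.25. Survival at any time with the 15 g/dL donor is then survival with the 13 g/dL donor raised to the power 0.25. For illustration, 50% survival at three years would correspond to about 84%.

Could the Gompertz shape have created the interaction? All patients share that baseline, and the hazard ratios depend mainly on who dies relative to who remains at risk. The shape would have to be badly wrong, with follow-up differing substantially by both neutropenia and donor haemoglobin, to manufacture an effect this large. Nothing you describe suggests that, and Gompertz can accommodate the declining hazard usual after transplantation. I would expect a Cox model to give much the same estimate.

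With about 30 deaths, the size of the association is imprecise. Squaring the interaction limits gives roughly 0.09 to 0.81, but calculate the interval you report from the sum of the haemoglobin and interaction coefficients, using their covariance and pooling across imputations. The comparison to present is an estimated 75% lower hazard of death associated with the higher donor haemoglobin among neutropenic recipients.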